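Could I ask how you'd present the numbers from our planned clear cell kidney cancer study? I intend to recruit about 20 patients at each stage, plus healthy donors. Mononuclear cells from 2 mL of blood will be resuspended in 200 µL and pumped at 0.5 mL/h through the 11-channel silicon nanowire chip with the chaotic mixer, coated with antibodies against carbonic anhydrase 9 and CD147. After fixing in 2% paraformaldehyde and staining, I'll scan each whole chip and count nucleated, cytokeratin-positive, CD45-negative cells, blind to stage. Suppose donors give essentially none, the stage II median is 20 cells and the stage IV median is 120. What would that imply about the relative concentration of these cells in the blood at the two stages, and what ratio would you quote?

Let's write each count as concentration times 2 mL times the fraction recovered. Dividing one stage by the other cancels recovery, provided it is similar in both, so we need to ask what might make it differ.

Cell number is one candidate. But 120 cells occupy a negligible part of an 11-channel chip, and the competing leukocytes vastly outnumber them at both stages, so saturation is implausible. At the low end, each rare cell independently faces the same separation, tubing and capture steps. We lose a proportion, with more scatter at small counts, but have no reason to expect a fixed number to vanish. Near-zero donor counts also leave essentially no background to subtract.

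The cells themselves might differ too, since advanced tumours can lose carbonic anhydrase 9 or cytokeratin. Capturing through CD147 as well cushions the first change, and we are explicitly comparing cytokeratin-positive cells. A 20% relative difference in recovery would put the ratio at roughly five to seven and a half. Erasing it would need sixfold better recovery at stage IV, which nothing here suggests.

So we can quote about sixfold: the median concentration of these cells is roughly six times higher at stage IV than at stage II. We'd present 120 versus 20 cells per 2 mL, or 60 versus 10 detected cells per mL, with individual patients plotted and a bootstrap interval for the ratio of medians. The absolute concentrations are underestimates because recovery is incomplete, but that shared loss cancels in the ratio.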